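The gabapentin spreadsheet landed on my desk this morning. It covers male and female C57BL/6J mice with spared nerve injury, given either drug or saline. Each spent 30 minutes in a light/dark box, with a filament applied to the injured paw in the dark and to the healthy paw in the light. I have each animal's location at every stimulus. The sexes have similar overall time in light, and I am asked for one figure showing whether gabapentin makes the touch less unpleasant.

Those matching totals could hide males that learn avoidance and females that don't. I'll split each session into six five-minute bins and subtract first-bin from last-bin percent time in light. Within each sex, saline mice should favor the dark overall yet move toward the light, judged by their mean shift, its confidence interval and individual curves. Otherwise gabapentin has nothing measurable to reduce, so I'll show that sex's data and call its result inconclusive. Where controls pass, I'll compare drug and saline shifts directly. A combined figure requires both sexes to pass and behave alike.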